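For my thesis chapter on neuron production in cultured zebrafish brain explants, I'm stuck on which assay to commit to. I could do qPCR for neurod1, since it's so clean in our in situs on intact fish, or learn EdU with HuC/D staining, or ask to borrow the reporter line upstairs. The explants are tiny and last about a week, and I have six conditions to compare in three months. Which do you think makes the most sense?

Commit to EdU with HuC/D, because it directly shows neurons born in culture and works in tiny explants. Expression of neurod1 covers only some lineages and can shift with cell survival. The reporter is better for live imaging, but won't establish birth dates alone.

1. Spend two weeks piloting 10 µM EdU for 24 hours, followed by a four to five day chase. Include a no-EdU control.
2. Fix, do the click reaction, then stain for HuC/D, adding citrate retrieval if it is weak.
3. Run all six conditions together in at least three independent preparations, with about five explants each.
4. Count double-positive cells blind in confocal stacks, both per volume and as a fraction of EdU cells.

If labeling is sparse, extend the pulse to 48 hours.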